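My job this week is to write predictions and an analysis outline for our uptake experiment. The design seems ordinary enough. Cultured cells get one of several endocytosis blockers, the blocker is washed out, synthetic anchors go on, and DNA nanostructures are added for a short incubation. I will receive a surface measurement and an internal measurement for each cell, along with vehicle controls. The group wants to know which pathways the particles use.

Surface binding can itself fall after cells have been exposed to an endocytosis blocker, even with anchors that ought to work independently of the cell's machinery. My prediction is therefore that both measurements will come in under vehicle. I won't put a number on the surface loss. I could only count on a pile-up outside if attachment stayed intact, and nothing in this design guarantees that.

This also means I cannot assign a pathway just because there is less inside. After removing background, I will work out what fraction of the vehicle signal survives in each compartment. If much less survives inside than on the surface, I probably have an entry defect. If about the same survives in both, I may simply have fewer bound particles.

I shouldn't assume that uptake tracks binding in a straight line, either. I will ask for an anchor titration in vehicle cells so that I can compare uptake at equal surface loading.

The evidence behind my prediction is slim and the mechanism unknown. A cold binding assay will show whether it holds for our cells.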